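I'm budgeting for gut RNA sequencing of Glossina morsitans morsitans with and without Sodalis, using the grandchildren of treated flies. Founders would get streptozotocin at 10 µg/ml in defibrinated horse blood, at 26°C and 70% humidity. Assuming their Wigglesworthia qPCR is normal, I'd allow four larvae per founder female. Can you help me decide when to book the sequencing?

Your forecast needs a different dose. Streptozotocin at 2.5–20 µg/ml causes ovarian atrophy even with Wigglesworthia at full density, so each founder would supply one larva at best.

Switch to 0.5 µg/ml in all founder meals, which leaves fecundity intact and yields fertile progeny without Sodalis. Base your projection on larvae per surviving female, compared with untreated controls through at least two cycles, because first depositions can mislead. Screen the progeny and intercross cleared cohorts without antibiotic. Book the sequencing once those counts and screens show enough parents for your samples.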